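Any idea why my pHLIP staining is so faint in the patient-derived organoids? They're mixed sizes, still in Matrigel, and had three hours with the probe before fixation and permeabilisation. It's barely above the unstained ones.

My first suspect is the permeabilisation. pHLIP sits in the lipid bilayer and may be poorly crosslinked by fixative, so detergent or methanol can wash it away. These are the causes I'd consider, in order.

1. The label is being lost in processing. Image live after two or three brief rinses, or use 4% paraformaldehyde for 20 to 30 minutes with no detergent. If you need intracellular antibodies, photograph the pHLIP first and relocate the same organoids afterwards.
2. The organoids may not be acidic enough. Small or hollow ones in fresh medium at pH 7.4 may give little insertion, so faint staining could be the true result. Compare by size, expecting most from solid organoids several hundred micrometres across, and avoid fresh medium or extra HEPES just before labelling.
3. Too little probe is reaching the cells. Three hours is short for a thick Matrigel dome. Try 2 to 5 µM overnight in small domes, or release the organoids intact with cold recovery solution and let them recover before labelling in suspension.

You can separate these in one experiment. Label released organoids for about an hour at pH 6.4 and at pH 7.4, in low-serum medium buffered to hold those values, and include an embedded well at pH 6.4 and an unstained well. Rinse each at its labelling pH, image live with identical settings, then fix, permeabilise and image again.

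Signal that disappears after processing confirms extraction. If released organoids are bright and embedded ones aren't, the gel is limiting access. If only the acidic samples are bright, the probe works and your usual cultures may simply be too neutral. If even the live, released acidic sample is dark, check the filters and try a fresh aliquot, as pHLIP can aggregate.

Include a viability dye in the live comparison, because dead cells and luminal debris can hold probe and look like success.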